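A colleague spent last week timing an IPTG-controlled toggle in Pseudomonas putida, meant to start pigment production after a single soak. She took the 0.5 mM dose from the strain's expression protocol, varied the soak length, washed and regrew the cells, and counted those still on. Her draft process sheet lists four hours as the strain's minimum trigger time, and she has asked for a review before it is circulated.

Calling four hours the minimum could overstate the necessary soak severalfold. A concentration suited to continuous expression may be much too weak for rapid switching.

She should test 0.5, 1.25, 2.5 and 5 mM, each for 15, 30, 60 and 240 minutes, then wash, regrow and count as before. She should continue upward until extra IPTG stops helping or impairs growth, since the gain in this host is unknown. The sheet should give the shortest adequate soak with its dose, switched fraction and time since washing. Until then, her figure applies only at 0.5 mM.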